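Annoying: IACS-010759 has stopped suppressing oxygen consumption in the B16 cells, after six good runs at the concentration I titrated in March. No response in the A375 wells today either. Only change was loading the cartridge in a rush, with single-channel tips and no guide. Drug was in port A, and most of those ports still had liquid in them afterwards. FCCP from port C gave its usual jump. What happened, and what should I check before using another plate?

Port A almost certainly failed to inject, so most wells never got the drug. The leftover liquid is the giveaway, and two lines failing together after six good runs fits a delivery problem. The FCCP jump shows that the cells were responsive and the injection system worked for port C. It also suggests complex I was still active, since a proper block would largely prevent that rise.

Rushed loading probably left bubbles or liquid clinging high on the port walls, letting air escape without expelling the dose. The other possibility is that some A ports were missed or underfilled. Ports with the same letter share an air supply, so empty ones can compromise the whole set, including when they belong to background or unused wells.

If you still have the cartridge, look for uneven volumes and match any A ports that emptied to their individual traces. Suppression in just those wells would settle it. Also confirm that the run log shows an injection from A. To test without cells, load dye into a spare hydrated cartridge, run a short injection protocol over buffer, and check that the ports empty. If carefully loaded A ports still fail while the others fire, call Agilent about the manifold or seal.

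For the next plate, use the loading guide and a multichannel with compatible tips. Fill every A port with the same volume, usually 20 to 25 µL on a 96-well instrument, using medium or vehicle where there is no drug. Dispense smoothly without blowing out, avoid tapping the cartridge, and check the levels by eye. Keep your March concentration, and finish with rotenone plus antimycin A, about 0.5 µM each, as an inhibition control.

Exclude today's run from your IACS-010759 analysis. Only if the ports empty next time and respiration still holds up would I suspect the drug, and then I would compare a fresh aliquot with the current one, pipetted directly into a few wells.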